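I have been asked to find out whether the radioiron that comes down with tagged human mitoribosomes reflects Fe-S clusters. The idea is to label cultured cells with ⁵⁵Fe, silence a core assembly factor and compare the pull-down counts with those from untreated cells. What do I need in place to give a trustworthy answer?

I can't rely on seeing a drop. Silencing a core factor makes cells hoard iron, and counts may rise even with genuine clusters. Reports vary by lab, so I'll count lysate and resin myself, for bait and tag alone, with and without confirmed silencing. If bait counts drop while background and blotted recovery hold, I'll trust that. If hoarded iron could be covering a loss, I'll silence the cluster-ligating subunits instead. Counts sinking toward background, with cellular ⁵⁵Fe about the same, will let me attribute the iron to the ribosome.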